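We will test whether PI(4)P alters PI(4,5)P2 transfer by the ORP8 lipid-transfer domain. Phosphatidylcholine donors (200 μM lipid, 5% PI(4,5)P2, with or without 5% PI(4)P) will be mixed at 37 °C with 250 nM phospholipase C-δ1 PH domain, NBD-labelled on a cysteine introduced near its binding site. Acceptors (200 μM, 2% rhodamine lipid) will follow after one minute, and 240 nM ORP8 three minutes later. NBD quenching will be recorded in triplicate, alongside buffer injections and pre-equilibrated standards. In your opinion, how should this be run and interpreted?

Run it as planned, and compare initial PI(4,5)P2 transfer rates with and without PI(4)P. Subtract the buffer trace and normalise each condition to its own starting signal and composition-matched equilibrium standard, which corresponds to roughly 2.5 μM transferred.

Quenching reports the sensor following PI(4,5)P2 onto the rhodamine acceptors. Direct sensor binding to PI(4)P could blur this, but the PLC-δ1 domain strongly prefers PI(4,5)P2, and matched standards account for modest signal differences. The sensor also occupies at most 5% of the roughly 5 μM accessible PI(4,5)P2. Slower quenching with PI(4)P therefore means slower transfer, consistent with competition for ORP8, while unchanged rates mean no detectable effect at these concentrations.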